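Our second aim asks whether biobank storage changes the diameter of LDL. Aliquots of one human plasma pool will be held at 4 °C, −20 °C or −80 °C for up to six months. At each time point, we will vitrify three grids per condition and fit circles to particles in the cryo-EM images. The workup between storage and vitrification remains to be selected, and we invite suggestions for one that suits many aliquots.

The open step decides whether this aim can succeed, since it calls for finding the edge of a small object that arrives in a dense solution of still smaller ones. Whatever lies over or under an object contributes to its image. With enough overlap its boundary is lost, and the objects that remain measurable are disproportionately large.

For these aliquots, the overlap comes from soluble plasma protein. Ordinary LDL would be missed more readily than large fused particles or VLDL, so mean diameters would run high. A few enlarged particles could be mistaken for a change in the whole population, while a slight real shift went unseen.

The two convenient workups are both unsuitable. A 100 kDa spin filter, even with repeated washes, retains enough protein that good grids show VLDL and sporadic small vesicles but only putative LDL. Size exclusion on a 35 nm column removes the background and depletes the LDL that the applicants want to measure.

I recommend piloting density ultracentrifugation on fresh plasma, with exchange into buffer before freezing grids. The pilot should show distinct 18–25 nm particles on a smooth background, and automated diameters that agree with manual ones, before any aliquots are committed. If that is too laborious for so many samples, the applicants should size LDL by NMR.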